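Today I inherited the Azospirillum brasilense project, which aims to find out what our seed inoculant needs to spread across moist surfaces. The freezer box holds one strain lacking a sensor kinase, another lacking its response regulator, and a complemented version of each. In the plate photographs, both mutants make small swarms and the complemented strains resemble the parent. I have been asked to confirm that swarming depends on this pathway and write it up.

I notice that every mutant here still has half the pathway. That leftover protein could itself hinder swarming, perhaps through stray phosphorylation. Complementation cannot tell me, because it also gives the protein its partner back. I don't know how common this is, so I will delete both genes cleanly and plate that strain beside the others. If it swarms poorly and restoring both genes rescues it, I can write "required". If its confidence interval rules out a meaningful loss of diameter, the pathway is dispensable on these plates, whatever the singles do.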